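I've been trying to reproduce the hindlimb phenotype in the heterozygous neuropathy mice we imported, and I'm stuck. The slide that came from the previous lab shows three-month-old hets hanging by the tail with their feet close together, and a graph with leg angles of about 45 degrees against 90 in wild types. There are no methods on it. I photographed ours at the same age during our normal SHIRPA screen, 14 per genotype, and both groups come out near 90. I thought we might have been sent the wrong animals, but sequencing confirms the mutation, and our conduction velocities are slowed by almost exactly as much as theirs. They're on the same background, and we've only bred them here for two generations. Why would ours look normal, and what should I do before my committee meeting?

My best bet is that your mice have the phenotype and you are measuring it too early. The mutation, background and conduction slowing all match. A SHIRPA tail lift lasts only a few seconds, and mildly affected mice can splay normally for a minute or two, then gradually draw their legs in, while most wild types stay spread for six minutes.

Before the meeting, I would do the following:

1. Ask the previous lab for their protocol and original images. You need the suspension time, how frames and animals were selected, and the angle landmarks. Confirm that the slide really shows three-month-old hets.
2. With ethical approval for the duration, film your existing mice for six continuous minutes each, stopping for distress. Short trials with rests may miss the gradual closure. Tape the tail to a fixed support at a consistent point, with the belly facing the camera and nothing within reach.
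3. Measure the angle from the tail base to each hind paw every ten seconds, blind to genotype, skipping twisting or climbing, and record time spent with the legs drawn in. Average each mouse's angles at 1 to 2 and 4 to 5 minutes, with the late window as your main outcome. Plot angle against time too, since timing may differ between lines. If the genotypes start together and then separate, timing explains the discrepancy.
4. Measure the slide's photographs with your own landmarks. This checks whether your angles are comparable, although landmarks alone would not explain visibly closer feet.

If the groups still overlap late in the test, the next possibilities are that the slide showed the most affected frames or animals, or that onset is later in your facility. Retest at five to six months, and add hindlimb grip strength or slips on a narrow beam. Genetic drift is unlikely after two generations, so I would not reimport.

At the meeting, lead with the confirmed mutation and replicated conduction deficit, which are stronger evidence of neuropathy than posture. Then explain that a brief screen did not reproduce a result with undocumented methods, and show the timed comparison, which should take about a day to film and another to score.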